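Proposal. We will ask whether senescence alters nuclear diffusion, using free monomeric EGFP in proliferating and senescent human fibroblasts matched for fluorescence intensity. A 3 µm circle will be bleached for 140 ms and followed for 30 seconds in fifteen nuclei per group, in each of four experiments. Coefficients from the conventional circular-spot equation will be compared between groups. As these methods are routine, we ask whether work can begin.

Review. Many readers would query expression level, but the groups are matched for brightness. My reservation concerns fitting a uniform-population equation to two samples whose make-up may differ. Anything such an equation omits is charged to the parameter it does contain, so gaining a small slow class can be scored as losing speed overall. The fitted line may still look convincing.

In this design the omitted class would be slowly diffusing EGFP, which remains under the laser and so contributes disproportionately to the bleached signal. Were senescent nuclei to contain a few percent, their fitted D could drop by something like a third with no change in the fast D. The authors would wrongly infer that senescence impedes diffusion generally. The equation also neglects diffusion during bleaching, another downward bias.

Whether free fluorescent protein has such a pool is contested, with opposite findings even in one cell line. I recommend starting once the following check is written in. Model each measured nucleus with the 140 ms bleach and the true delay to the first frame. Fit each group with one component, using the full recovery, and average the residuals, paying particular attention to the opening frames. Try a second component, beginning near 5% at 1 µm²/s, and adopt it only where it abolishes a discrepancy seen across experiments. Report the fast D and the whole-nucleus, pre-bleach slow fraction as distinct comparisons, each with its own confidence interval.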